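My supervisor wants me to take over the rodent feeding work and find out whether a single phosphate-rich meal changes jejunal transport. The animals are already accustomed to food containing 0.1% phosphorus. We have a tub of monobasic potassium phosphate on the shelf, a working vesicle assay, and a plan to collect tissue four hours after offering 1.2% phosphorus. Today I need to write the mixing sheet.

I must give the test meal the same pH as the control food. Using that tub alone would feed acid along with phosphate, and a chloride salt control would cover only the cation.

My sheet will specify 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram as a first attempt at pH 7.2. I will test both foods as identical water slurries and correct them until they agree. Next I will even out sodium and the substantial potassium load, and arrange urine pH and blood bicarbonate measurements to catch any residual acid difference.

Meal timing and tissue collection will be identical across groups. I will record each animal's phosphorus intake and look for the expected fall in renal uptake and rise in excretion.

An intestinal increase seen with acidic food may be absent with matched food, though the evidence is limited and inconsistent across labs. To check, I will add a monobasic-only group with the same cations. I will credit an increase to phosphate only if the matched meal produces it too.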